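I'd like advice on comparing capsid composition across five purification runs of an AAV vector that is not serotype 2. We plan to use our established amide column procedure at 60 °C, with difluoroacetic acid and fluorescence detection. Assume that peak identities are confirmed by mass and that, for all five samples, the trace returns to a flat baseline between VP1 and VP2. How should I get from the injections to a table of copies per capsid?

These traces arise as the capsids come apart in the acidic, acetonitrile-rich mobile phase and their proteins leave the column at different times. Each protein fluoresces as it passes the detector, and the software assigns that signal to whichever integration window it falls in.

Trouble begins when one protein spills into another's window. This happens with AAV2 on an amide column with difluoroacetic acid at 60 °C, where part of VP1 is counted as VP2 and their ratio is roughly halved. Running near 25 °C fixes it by pulling the peaks apart.

In the case you describe, the trace already reaches baseline between two identified peaks. There is no overlap to move signal between them, so ordinary integration is appropriate.

1. Equilibrate the column under your established conditions, and run a blank to check for carryover.
2. Inject the same amount of each sample in triplicate, mixing up the order of the five samples.
3. Record fluorescence with excitation at 280 nm and emission at 348 nm.
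4. Integrate VP1, VP2, VP3 and any minor capsid protein peaks. End each of the VP1 and VP2 windows on the flat baseline, and apply the same rules to every trace.
5. Calculate copies per capsid as 60 × the protein's area / the sum of all capsid protein areas. Divide the VP1 area by the VP2 area if you also want their ratio.
6. Tabulate the mean and standard deviation for each purification run. Label the copy numbers as apparent, since the proteins need not give equal fluorescence per molecule and this calculation includes no calibration.
7. Judge differences between samples against the scatter of the repeat injections, and file a representative trace for each.

Keep your column at 60 °C and compare the five runs with the procedure you already have.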